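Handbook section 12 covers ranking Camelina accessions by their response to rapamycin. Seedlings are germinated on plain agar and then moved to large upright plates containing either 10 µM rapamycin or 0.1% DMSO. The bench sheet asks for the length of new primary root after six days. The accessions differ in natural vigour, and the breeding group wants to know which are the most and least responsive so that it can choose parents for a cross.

A root's final length sums every day's growth, including any days when the drug had stopped acting. In Arabidopsis, inhibition by 10 µM rapamycin can disappear within two days, possibly through precipitation, leaving a six-day total with a third of the effect or less. The evidence is narrow, so establish the timing in Camelina.

1. Give each accession replicate drug and solvent plates, because vigour differs.
2. Mark tips on the plate back at transfer and every 24 hours, noting any precipitate. One final scan with a ruler then captures every day's growth.
3. For each accession and day, calculate R = mean treated increment / mean solvent increment. Cumulative lengths would blur recovery.
4. Plot R against day and fix one window for all accessions, ideally in a pilot. If R climbs towards 1, use the early, inhibited days, since later days shrink the differences. If inhibition holds steady, totals are adequate.
5. Test the accession-by-treatment interaction on log growth in that window, accounting for plate, to compare proportional responses. Report recovery time separately and show the full curves.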